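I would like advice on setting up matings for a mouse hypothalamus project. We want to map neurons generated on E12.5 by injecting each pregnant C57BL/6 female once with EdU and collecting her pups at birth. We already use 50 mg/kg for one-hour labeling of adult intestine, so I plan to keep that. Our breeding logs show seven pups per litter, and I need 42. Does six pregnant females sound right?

Six assumes that injected mothers deliver as many pups as your ordinary breeders, with no allowance for chance. EdU can harm cells as they continue dividing, which a one-hour pulse will not reveal. In pregnant rats, one dose over about 25 mg/kg can lower litter size, whereas 10 to 25 mg/kg leaves it largely intact and still labels neurons clearly. Those figures do not establish a safe mouse dose, so check in your own strain before scaling up.

Run a small pilot with vehicle, 10 mg/kg and 25 mg/kg on E12.5. Count live newborns promptly, retain lost litters as zeros, and examine hypothalamic labeling. Choose the lowest dose that you can score reliably, improving click detection if necessary. Reducing the dose should come before adding matings.

Next, take the mean m and standard deviation s of litter size at that dose. The smallest n with n × m − 1.645 × s × √n ≥ 42 gives the pregnancies needed for roughly 95% assurance. Update it as litters arrive, since small pilots give imprecise estimates.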